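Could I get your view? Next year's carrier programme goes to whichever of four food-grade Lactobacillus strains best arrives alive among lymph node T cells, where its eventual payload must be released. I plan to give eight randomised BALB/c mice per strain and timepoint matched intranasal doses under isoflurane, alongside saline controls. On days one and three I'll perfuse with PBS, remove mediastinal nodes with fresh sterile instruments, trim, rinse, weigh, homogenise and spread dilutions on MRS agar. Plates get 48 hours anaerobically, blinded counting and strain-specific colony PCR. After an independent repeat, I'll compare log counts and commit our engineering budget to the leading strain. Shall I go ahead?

Suppose we travel with one bacterium from the nose. Under isoflurane it may be inhaled into the lung, where it meets mucus and phagocytes. Lactobacilli are generally non-motile and non-invasive, so a likely route to the mediastinal node is inside a migrating dendritic cell, although some may drain freely in lymph. On day one it could be alive within a phagosome, or caught by macrophages in the sinus at the node's edge. In either place, its payload might never reach a T cell.

Then we homogenise the node. We destroy those compartments, release the bacterium and offer it rich agar. It makes the same colony as one that was lying free among T cells. A strain that is readily engulfed and resists digestion could therefore win precisely because it stays enclosed. An independent repeat would probably reproduce that ranking without showing whether it serves our purpose.

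Other worries look smaller. Perfusion, trimming, rinsing and fresh instruments limit carryover from blood and lung. Saline controls and strain-specific PCR deal with resident lactobacilli. These organisms generally tolerate brief handling in air, and anaerobic MRS should recover them well. Two timepoints could miss a short peak, but give a reasonable view of arrival and persistence. So we can trust the counts as a measure of live bacteria somewhere in the node.

I would run the comparison, but add one localisation step before committing the budget. For each strain that yields colonies, we would section some nodes with bacterial, T cell and phagocyte stains, and gently dissociate others to plate free and cell-associated fractions separately, using a validated antibiotic protection test to identify intracellular survivors. We would then choose on evidence of live, accessible bacteria in the T cell zone. I am confident that whole-node counts cannot establish this, and think the risk of funding the wrong strain is substantial, though the rankings could agree.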